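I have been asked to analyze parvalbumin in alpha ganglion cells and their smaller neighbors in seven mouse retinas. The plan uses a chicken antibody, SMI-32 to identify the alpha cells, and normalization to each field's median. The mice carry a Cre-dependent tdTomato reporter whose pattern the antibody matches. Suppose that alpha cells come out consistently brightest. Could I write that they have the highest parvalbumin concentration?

I would be moving from "this reagent finds the right cells" to "this reagent measures different cells on equal terms". Those are separate claims. If signal per molecule varies with cell identity, a favored type rises to the top without holding more protein. Dividing everything in a field by one number leaves it there.

Here the candidates for such favor are the large alpha cells. Large ganglion cells can be strongly labeled by a chicken parvalbumin antibody yet weakly labeled by an equally specific rabbit one. Epitope masking is conceivable, but the cause is unknown, and I can't assume that the bright version is true. I might announce an enrichment that another lab would see as a deficit. Nor can tdTomato decide, because its own promoter sets its level once recombination has occurred.

So even "highest" needs an independent antibody behind it. I'll request co-staining in several animals with one from another host, against a different epitope if possible, including titrations, single-antibody controls and swapped dyes. With masks from a separate marker, I'll rank the types twice. If alpha cells lead both times, by much more than the antibodies disagree, I can reasonably infer higher expression. If not, we need an endogenous tag or mass spectrometry of sorted cells. Meanwhile, my draft will say "more intensely labeled", identify the antibody, and note that detection could explain the difference.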